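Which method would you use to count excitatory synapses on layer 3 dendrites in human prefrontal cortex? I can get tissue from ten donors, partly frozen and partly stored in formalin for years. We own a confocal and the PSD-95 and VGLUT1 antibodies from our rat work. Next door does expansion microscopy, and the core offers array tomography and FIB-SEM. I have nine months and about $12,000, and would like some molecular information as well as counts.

I'd use expansion microscopy next door. Roughly fourfold expansion lets your confocal resolve PSD-95 and VGLUT1 pairs, allows extra markers and should fit your budget.

Spend six weeks and about $2,000 piloting both tissue types. Favor frozen tissue, briefly fixed, since years in formalin often mask PSD-95. Validate your antibodies on cortex from several of these donors, with Homer1 as backup. Add MAP2 for dendrites, but it misses most spines, so report nearby pairs per dendritic length, corrected for expansion. Don't pool storage types.

Array tomography is better if you need many markers, though get a quote first. For that, start with PSD-95 clone K28/77, since K28/43, common in rodent work, can give almost no signal in resin-embedded autopsy cortex. It may still work for expansion, which your pilot will show. If labeling fails, FIB-SEM on fixed tissue can assign synapses to individual dendrites, but probably for only a few donors and without molecular information.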